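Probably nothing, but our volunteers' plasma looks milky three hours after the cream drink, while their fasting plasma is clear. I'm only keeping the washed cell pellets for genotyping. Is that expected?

Yes, that's expected. The milkiness comes from chylomicrons carrying the fat from the cream, which usually peak around three to five hours after the drink. It doesn't alter the DNA, so your washed pellets are fine for genotyping.

1. Remove the plasma and any creamy top layer without disturbing the buffy coat, since the white cells hold the DNA.
2. Wash as usual, adding one more PBS wash only if the supernatant is still cloudy.
3. Freeze the pellets at −20 °C, or −80 °C for long storage, and extract as normal.

Some volunteers will look much milkier than others, and pellets from either time point will give the same genotype.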